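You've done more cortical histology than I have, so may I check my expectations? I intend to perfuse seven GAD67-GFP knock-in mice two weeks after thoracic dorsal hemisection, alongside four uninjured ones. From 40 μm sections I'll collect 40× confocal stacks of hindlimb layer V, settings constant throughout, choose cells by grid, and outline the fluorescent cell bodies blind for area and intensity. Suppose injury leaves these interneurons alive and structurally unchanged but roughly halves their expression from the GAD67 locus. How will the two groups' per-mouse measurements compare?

Let's follow the signal from gene to outline. GFP reports the GAD67 locus and turns over within days, so a sustained halving of expression should show by two weeks. It still fills the same cell body, at half the concentration.

Could we draw dimmer cells smaller? Our reporter also defines the boundary, so we might. But confocal edges at 40× blur over roughly half a micrometre. Moving the outline inward by 0.1–0.2 μm on a 7 μm radius costs roughly 3–6% of area. For 20% apparent atrophy we'd need about 0.75 μm all round, which is unlikely while these normally bright cells remain clearly visible.

What else touches the GFP? Fixative quenches some fluorescence and shrinks tissue, mountant affects brightness, and illumination bleaches it. With matched processing and imaging depth, these act similarly on both groups and preserve the ratio.

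So we expect the injured mice to show roughly half the background-subtracted intensity, provided controls aren't saturated, with essentially unchanged soma area. Losing the faintest cells could soften the intensity difference slightly, and outlining could trim area by a few percent, but the per-mouse intensities should separate while the areas overlap.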